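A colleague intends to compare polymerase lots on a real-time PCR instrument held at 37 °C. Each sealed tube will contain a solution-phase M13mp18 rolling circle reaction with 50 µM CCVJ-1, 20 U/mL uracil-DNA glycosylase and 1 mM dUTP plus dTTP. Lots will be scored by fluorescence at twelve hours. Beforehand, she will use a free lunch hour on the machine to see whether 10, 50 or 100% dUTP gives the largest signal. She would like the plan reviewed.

The preliminary run needs two changes: it ends too soon, and all its candidates contain too much dUTP. With these reagents, the advantage of a high fraction lasts only about 100 minutes. Prolonged reactions are brighter at fractions below 2%. A cycler held at 37 °C houses the same chemistry as any other incubator, so the lunchtime result would steer her away from the better twelve-hour mix.

She should move the preliminary run to an overnight slot and use one polymerase lot throughout. The tubes should contain 0, 10, 100 and 1,000 µM dUTP, each brought to 1 mM with dTTP as needed. She should collect readings for the entire twelve hours in a channel suited to the dye, using the tube without dUTP as background. A weak first-hour trace from the 10 µM tube is expected and is no reason to stop it.

The rest of the plan can stand. She should write 1% dUTP into the lot comparison and confirm it against the twelve-hour readings.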